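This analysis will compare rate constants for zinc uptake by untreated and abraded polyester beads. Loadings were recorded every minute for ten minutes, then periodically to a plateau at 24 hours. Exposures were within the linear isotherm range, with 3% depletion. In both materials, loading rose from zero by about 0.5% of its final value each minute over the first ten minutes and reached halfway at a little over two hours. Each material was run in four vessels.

We will fit the ordinary first-order equation, q = qe[1 − exp(−kt)], to each vessel by nonlinear least squares, estimating the plateau qe and rate constant k.

This equation misleads when developing diffusion layers inside a plastic produce a rapid initial gain, followed by a much slower approach to equilibrium. Forcing one exponential through zero then overstates k. Our readings leave no room for such a gain. An initial rise of 0.5% of the plateau per minute implies k near 0.005 per minute and a half-time, ln(2)/k, of about 140 minutes, which matches the recorded halfway point. The same constant thus describes the first minutes and the later curve, and additional transient parameters are unnecessary.

We will inspect residuals as usual and summarize k and qe for each material, treating vessels as the independent replicates. The effect of abrasion will be reported as the ratio of geometric mean rate constants, with a 95% confidence interval calculated from the logarithms of the vessel estimates.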